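Read hastily, the yeast plates say that catalysis is irrelevant: an enzyme and its disabled mutant both stop growth when strongly expressed. But the mutant probably keeps a trace of activity. The normal enzyme can even inhibit growth with its gene switched off, probably through leakage. My takeaway is that a nominal zero needs measuring. Now for my own job.

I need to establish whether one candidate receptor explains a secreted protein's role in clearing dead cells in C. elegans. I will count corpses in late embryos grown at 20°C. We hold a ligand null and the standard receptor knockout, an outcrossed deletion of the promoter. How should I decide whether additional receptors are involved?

My comparison would rest on a gene whose expression is impaired but whose product can still be encoded. Wherever a little product goes a long way, that arrangement can preserve much of the function. My deletion resembles the repressed yeast gene, and clearance could respond to traces just as growth does. I would count too few corpses and invent a second receptor.

For this worm allele that is only a suspicion. In flies it happens: the accepted null draper Δ5 retains protein and mostly prunes its mushroom bodies normally, while a coding null is fully penetrant. So I will blot embryos and, unless the allele proves null, delete the coding region and verify protein loss. I will score both alleles with the ligand null and wild type, pursuing other receptors only if a gap survives.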